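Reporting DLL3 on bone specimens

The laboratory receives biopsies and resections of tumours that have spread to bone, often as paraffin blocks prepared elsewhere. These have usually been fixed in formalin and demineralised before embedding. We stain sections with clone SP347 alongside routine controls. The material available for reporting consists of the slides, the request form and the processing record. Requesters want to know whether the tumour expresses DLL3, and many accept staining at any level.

1. Find out which decalcifier was used and for how long. A day or two in formic/hydrochloric acid can both reduce genuine signal and produce false membrane signal, so accepting any brown cell is unsafe.
2. Assess cytoplasmic and membranous staining separately, because true expression is typically granular and cytoplasmic.
3. When prolonged strong acid is followed by purely membranous staining, report "indeterminate, possible decalcification artefact", whatever its extent. It could be false, but real expression could also have been erased.
4. Request undecalcified or validated, gently decalcified tumour, ideally from that lesion. Restaining cannot reverse the damage.
5. Validate each process at its actual duration, using replicate negative, low and higher expressers against matched material given only 24 hours in neutral buffered formalin. The treated negative is what exposes false staining.
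6. Have two readers calculate H-scores as percent weak + 2 × percent moderate + 3 × percent strong. Accept the process only if negatives stay negative, low expressers remain detectable, localisation holds and shifts resemble replicate and reader variation.

The supporting evidence is limited to cell lines and does not cover brief exposures, EDTA or other antibodies.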